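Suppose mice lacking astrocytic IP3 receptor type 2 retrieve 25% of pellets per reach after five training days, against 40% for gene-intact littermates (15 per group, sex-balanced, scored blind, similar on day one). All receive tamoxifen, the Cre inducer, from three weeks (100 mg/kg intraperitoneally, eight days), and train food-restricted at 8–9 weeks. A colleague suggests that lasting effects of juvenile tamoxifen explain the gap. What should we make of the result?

The gene-intact littermates received tamoxifen too, at the same age and dose. That detail matters because tamoxifen acts on oestrogen receptors, and eight days at 100 mg/kg around weaning could plausibly leave lasting effects on growth, puberty or behaviour. Had the controls received only oil, the colleague would have a strong case.

Here, however, any lasting effect of the drug is present in both groups. It might lower everyone's performance, but it cannot by itself put one group 15 percentage points below the other. To produce the gap, it would have to affect the knockout mice much more than their littermates, and nothing in the results points that way. Dosing ended roughly four to five weeks before training, ample time for the drug to clear, and the groups performed similarly on day one, which argues against a pre-existing difficulty with reaching. Sex balance keeps sex-dependent hormonal effects from favouring either group, and both were food-restricted and scored blind.

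Juvenile tamoxifen therefore does not explain the difference. The groups started alike, and after five days the knockouts succeeded on 25% of reaches against 40%, a little under two-thirds of the control rate. Provided that the gap is large relative to the variation among mice, the result supports the straightforward reading: losing astrocytic IP3 receptor type 2 impairs the improvement in skilled reaching that comes with practice.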